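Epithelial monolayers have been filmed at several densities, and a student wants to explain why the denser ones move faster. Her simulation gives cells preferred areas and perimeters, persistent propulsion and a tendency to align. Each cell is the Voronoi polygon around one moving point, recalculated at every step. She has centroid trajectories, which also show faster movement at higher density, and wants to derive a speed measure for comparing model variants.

A centroid r averages the positions belonging to a cell, giving speed v = |r(t+Δt) − r(t)|/Δt. Nothing in this average requires those positions to touch. In a Cellular Potts model, disconnected pixels can therefore carry a centroid through blocking neighbours and inflate v, which is why one counts fragments and reruns with connectivity enforced.

A Voronoi cell, however, is an intersection of half-planes, so it is convex and hence connected. It cannot fragment. She can average v after equilibration as usual, then remove alignment to test its contribution.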